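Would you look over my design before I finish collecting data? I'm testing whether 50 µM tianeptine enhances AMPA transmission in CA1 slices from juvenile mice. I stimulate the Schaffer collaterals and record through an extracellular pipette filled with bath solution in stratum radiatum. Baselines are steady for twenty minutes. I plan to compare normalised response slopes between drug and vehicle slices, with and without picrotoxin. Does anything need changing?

Your design can go ahead as written. The concern with this drug arises in whole-cell recordings, where dialysis strips away polyamines and can enlarge AMPA currents before treatment. That can hide enhancement by tianeptine or δ agonists, which are thought to relieve polyamine block. Such recordings call for 100 µM pipette spermine, even at −70 mV.

Your electrode is extracellular, so the neurons keep their own polyamines and there is nothing to replace.

Measure the initial slope, divide its mean after 10–20 minutes of treatment by its baseline mean, and compare drug with vehicle. Check that the fibre volley stays steady, and account for slices that come from the same animal.

Keep both picrotoxin conditions. An increase that survives is independent of GABA-A disinhibition, whereas one that disappears suggests disinhibition. Results differ among labs, especially for µ agonists, so let this comparison establish what happens in your slices. If you find no increase, report the estimate and its confidence interval as usual, because washout cannot explain it.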